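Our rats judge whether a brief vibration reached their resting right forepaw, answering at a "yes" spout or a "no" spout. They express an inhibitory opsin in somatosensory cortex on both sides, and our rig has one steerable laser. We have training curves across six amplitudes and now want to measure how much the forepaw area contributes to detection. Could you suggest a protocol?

The standard design silences the left hemisphere and treats the right as a control, but that control may not be neutral. One-sided silencing can promote "no" when contralateral and "yes" when ipsilateral, possibly by unbalancing competing downstream circuits. Your most important addition is bilateral silencing, which can cancel this bias and leave a much smaller sensory deficit.

1. Map the forepaw representation in each hemisphere.

2. Interleave left, right and bilateral silencing. A sensible but untested split is 12% each, plus 10% with light off the brain and 54% without laser. Present every amplitude, including zero, in every condition, sampling densely near threshold.

3. Give each site the same light throughout. Switch the beam rapidly between two spots, blanking it in transit, and place the second spot off the brain on unilateral trials. Record to verify comparable suppression, since residual activity can spare performance, especially with strong vibrations.

4. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) per condition. Bias is b0 and sensitivity is b1, while threshold, −b0/b1, confounds them. Report false alarms and, at each amplitude, d′ = z(hit rate) − z(false-alarm rate). Use pilot variation between rats to choose a sample that can resolve a small bilateral effect.

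5. Compare everything with no-laser trials. Pure sensory loss predicts little effect on the right and a bilateral deficit at least matching the left. Imbalance predicts opposite unilateral changes in b0 and false alarms that cancel bilaterally. You may see both. Once bias cancels, take the remaining bilateral sensitivity loss as your estimate.

6. Swap the spouts' meanings in some rats. Decision bias tracks the answer, whereas motor bias tracks lick direction.

This approach rests on limited mouse whisker data, and other laboratories report mixed outcomes. Treat step 5 as your test of whether it applies to the rat forepaw.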